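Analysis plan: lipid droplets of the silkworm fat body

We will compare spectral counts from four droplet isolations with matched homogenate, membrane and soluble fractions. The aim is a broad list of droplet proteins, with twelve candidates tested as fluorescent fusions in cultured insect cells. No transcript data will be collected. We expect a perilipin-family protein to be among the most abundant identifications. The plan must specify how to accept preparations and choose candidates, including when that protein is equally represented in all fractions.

An abundant, coat-like protein with ratios near one is the detail that needs care. The major droplet protein of the alga Lobosphaera incisa has this profile in a usable preparation, and its fusion nevertheless localizes to droplets in tobacco pollen tubes. If contaminants dilute such a protein in the droplet fraction while shed protein or residual droplets add to the controls, its ratio would understate its association. Silkworm proteins may behave differently, so we will examine the separation before trusting any cutoff.

1. We will divide counts by protein length, scale each sample to the same total, and calculate droplet-to-control ratios.

2. We will accept a preparation when other expected droplet proteins are enriched and cytosolic markers are depleted, using mitochondrial markers in place of the chloroplast markers used for algae. A flat perilipin alone will neither disqualify it nor set a threshold. If nothing separates, we will repeat the isolation, regardless of perilipin abundance.

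3. Candidates must have at least two peptides and appear in all four droplet replicates. Our working rule will then admit any protein that is in the top 10% by abundance, is enriched more than tenfold against any control, is detected only in droplets, or has lipid-related homology. Abundance will suffice by itself, so that a major coat protein is not lost for lack of enrichment. No predicted hydrophobic anchor will be required.

4. Provisionally, nine fusions will go to abundant proteins that are also enriched or coat-like, since scarce proteins can fail to localize even when strongly enriched. Three will go to proteins supported only by abundance, which can also fail and will not be listed without imaging.

5. We will compare each fusion with a neutral lipid stain and confirm important results in fat body, where targeting may differ from that in cultured cells.

Provided the other markers separate, we will retain the preparations and include the perilipin-family protein in the first round.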